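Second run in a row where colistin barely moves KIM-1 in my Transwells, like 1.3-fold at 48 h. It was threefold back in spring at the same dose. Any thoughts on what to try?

My first bet is the colistin itself, so try a fresh solution from a new lot. Before that, compare raw KIM-1 concentrations with spring's. A higher vehicle value points to stressed cells, a lower treated value to weaker dosing or uptake, and a drop in both to cell number or the ELISA.

1. The effective dose may have fallen. Check that you have colistin sulfate, since colistimethate is a much less toxic prodrug, and compare lot potencies. Colistin also sticks to plastic, so dilute it just before use in low-binding tubes and skip unnecessary transfers.
2. The cells may be taking up less. Uptake depends partly on apical megalin, which can fade with passage. Thaw an early vial, match spring's days on the insert, and dose apically. Check for changes in serum or albumin, which can reduce uptake.
3. The baseline may have crept up. Cultured proximal tubule cells make plenty of KIM-1 when stressed or immature, which squeezes the fold change. Check TEER against spring's, test for mycoplasma, and look for new medium lots or insert types.
4. The measurement may have shifted. Rerun a frozen spring supernatant if you have one, and test two dilutions to exclude saturation. Keep the apical sampling volume and collection interval identical.

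You can separate most of this in one experiment. Run old and new colistin at your usual dose and three times that, with vehicle and a different toxicant such as basolateral cisplatin at around 25 µM, in triplicate. Measure KIM-1 and LDH at 24, 48 and 72 hours, and look at the monolayers.

If only new colistin works, it was the stock. If both fail but cisplatin causes injury, suspect uptake. If LDH rises with flat KIM-1, the drug is working, and either the marker has lost its range or cells are dying before making it, so try a lower dose. If nothing responds, go back to the early vial, and use LDH and TEER alongside KIM-1 while you requalify it.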